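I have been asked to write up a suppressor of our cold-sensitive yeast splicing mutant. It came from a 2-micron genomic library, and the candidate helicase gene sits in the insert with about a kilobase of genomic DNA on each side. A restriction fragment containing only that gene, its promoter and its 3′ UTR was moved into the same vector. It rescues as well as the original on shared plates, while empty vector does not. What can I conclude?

I would doubt a dosage explanation if the insert broke off within the gene, letting translation run into the vector, or if confirmation rested on a tagged copy. Either can change a protein's end and produce rescue that the normal protein cannot. Here the junctions lie a kilobase from the gene, and the subclone is plain genomic DNA with its own start and stop. Both plasmids encode the native helicase, so I need no further constructs. I will report that the gene is a dosage suppressor and prepare the plate figure.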